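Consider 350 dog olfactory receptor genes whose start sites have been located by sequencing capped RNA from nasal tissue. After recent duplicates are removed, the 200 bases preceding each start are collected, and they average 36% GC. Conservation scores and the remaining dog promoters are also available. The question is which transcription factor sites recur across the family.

A quick search under a local background could wrongly suggest that homeodomain sites are absent. To see why, write a motif's count as B + S, where B matches arise by chance and S are maintained for function. Against a matched model, enrichment is about 1 + S/B. For a short AT-rich site in AT-rich DNA, B is large, so the excess can be lost among the many patterns searched.

A background with more GC predicts a smaller chance count, G. The apparent enrichment, (B + S)/G, rises, and the motif can surface. However, it rises even when S is zero, while GC-rich motifs lose ground.

It follows that you should run identical searches with a local background and an all-promoter background, pool the results, and establish separately that S exceeds zero. Dinucleotide-preserving shuffles estimate B, so test for counts above theirs. Function also predicts more sites near the start than in an equal upstream window, and greater conservation than at other promoter bases. Test both, correct for motif number, and prioritize candidates meeting all three predictions. No background is known to be best generally, so check recovery of established sites.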